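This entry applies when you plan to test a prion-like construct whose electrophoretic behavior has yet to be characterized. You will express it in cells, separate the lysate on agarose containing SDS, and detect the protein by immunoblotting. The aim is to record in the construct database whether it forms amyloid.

1. Remove debris at 1,600 g for 10 minutes. Adjust to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol to dissolve weak assemblies.
2. **Leave half at room temperature for 7 minutes and boil half for 7 minutes.** Either treatment alone can miss amyloid. Boiling destroys Saccharomyces cerevisiae Sup35 polymers, yet Ogataea methanolica Sup35N-YFP expressed in that yeast smears only after boiling. That smear may represent heat-stable amyloid initially too bulky to enter, or perhaps nonamyloid material generated during preparation.
3. Run both halves on 1.8% agarose with 0.1% SDS. Include a known heat-sensitive amyloid and confirm its collapse, which shows that heating worked.
4. Check cells for assemblies that bind thioflavin T (30 μM, 20 minutes) and withstand 10% 1,6-hexanediol (10 minutes, with permeabilization). Smears do not prove structure, and condensates without detectable filaments can also resist hexanediol.
5. Read both lanes without insisting on collapse, since your construct might also tolerate boiling. Our working convention is to record amyloid as supported when either lane smears and both cell tests agree.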